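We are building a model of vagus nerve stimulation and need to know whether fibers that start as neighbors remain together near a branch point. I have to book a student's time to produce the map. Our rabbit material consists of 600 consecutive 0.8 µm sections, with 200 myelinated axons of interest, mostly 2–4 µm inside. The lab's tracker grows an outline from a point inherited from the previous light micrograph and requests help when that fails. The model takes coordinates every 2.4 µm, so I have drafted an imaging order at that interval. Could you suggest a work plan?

Change the order to include every section. Trace at 0.8 µm, then give the model every third coordinate.

Your map depends on preserving each axon's identity, which requires closer spacing than the model does. A small interior occupies few pixels, so modest meandering, distortion or misregistration makes the inherited point miss. Across wider gaps, misses multiply enough that your student would make more repairs despite having fewer images. Comparing tilt-induced drift with axon radius will not reveal this, because it treats the fibers as straight, uniform cylinders.

First, confirm the sizes on one section, converting inner areas with d = 2√(area/π). Finding many below 4 µm supports using the complete series.

Next, request grayscale images with roughly ten pixels across an axon, which means 0.2 µm pixels for your smallest. Coarser images need more hand tracing, and thresholding to black and white can break sheaths and cause leaks.

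Then have the student follow one set of axons through a short segment at 0.8, 1.6 and 2.4 µm. Include the thinnest in their actual share, and judge each spacing by total requests for help over that segment.

Estimate the workload as axons × images × the measured rate per axon per image. For the complete series, that is 200 × 600 × the rate at 0.8 µm. If you cannot pilot the wider spacings, multiply this total by about 1.35 for 1.6 µm or 1.45 for 2.4 µm. These factors are provisional and may not carry over to a tracker that predicts motion. They count interruptions, so time some repairs before booking hours.

Now propagate all the axons, placing circles manually where interiors will not fill.

Finally, check for silent mistakes, which could masquerade as fibers changing neighbors. Inspect sideways jumps, outlines sitting in pale spaces between sheaths, and sudden area changes as percentages of each axon's mean. Thin axons will naturally vary more.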